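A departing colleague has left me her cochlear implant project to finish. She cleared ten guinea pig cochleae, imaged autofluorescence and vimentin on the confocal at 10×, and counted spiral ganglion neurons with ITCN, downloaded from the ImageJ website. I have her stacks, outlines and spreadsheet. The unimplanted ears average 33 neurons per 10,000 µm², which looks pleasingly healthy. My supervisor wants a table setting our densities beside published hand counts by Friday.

Before I build the table, I need to know which ITCN she ran. There are two versions, and the one on the official ImageJ website reportedly has no threshold setting and operates at 0.0. It gives about 1.6 times a manual count, probably because it accepts faint intensity peaks as cells. Getting the cell size right does not prevent this.

Her download source points that way, and so does the mean. I would expect around 20 neurons per 10,000 µm² in unimplanted ears, and a mean above 30 calls for a threshold check. Copying her figures could make a software difference look like better survival.

1. I will open her plug-in and look for a threshold field. If there is none, I will assume 0.0.
2. I will recount with the UC Santa Barbara version at 0.1, which is the change that matters most. I will adapt the reference settings, a 17 µm diameter and an 8.5 pixel minimum distance at 10×, to our pixel size.
3. I will use outlines of Rosenthal's canal from about five mid-modiolar sections per region, leaving out any with electrode shadows.
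4. I will have identical areas from every turn counted blind by hand. The manual total divided by the automated total gives our own factor. Regional comparisons will need one for each turn.
5. I will recalculate density as 10,000 × count / area in µm².

If I cannot recount in time, I can multiply her values by our own factor for the old counts or, failing that, by 0.63. The latter turns 33 into about 21. That factor rests on little evidence, so I will use it only for rough whole-cochlea means, never for single sections or counts made at 0.1.

The table's footnote must give the plug-in's source, the threshold and any correction.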